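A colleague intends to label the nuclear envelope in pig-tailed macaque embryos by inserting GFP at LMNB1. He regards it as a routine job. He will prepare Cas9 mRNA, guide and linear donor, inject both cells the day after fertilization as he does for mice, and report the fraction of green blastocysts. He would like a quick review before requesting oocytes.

His mouse timing is unsafe to carry over. In cynomolgus embryos targeted at CDX2, two-cell injection gives far fewer positives than zygote injection, and four-cell injection fewer still. The ranking is untested for his species and locus, but zygotes are the right starting point. His mix also lacks POLQ knockdown, which adds roughly 25 percentage points in cynomolgus embryos. He should add CasRx mRNA at 100 ng/µl and four guides matching his species' POLQ at 50 ng/µl each, then inject 1–3 pl once two pronuclei are visible.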